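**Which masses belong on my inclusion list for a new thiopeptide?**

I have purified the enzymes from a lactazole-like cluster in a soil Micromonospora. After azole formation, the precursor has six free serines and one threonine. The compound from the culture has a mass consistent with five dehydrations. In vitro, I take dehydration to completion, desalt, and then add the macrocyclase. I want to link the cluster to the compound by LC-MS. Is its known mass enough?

**Best answer**

No, because you dehydrate with the macrocyclase absent. A serine spared in the cell may merely be slow, and installed azoles need not protect it. Plan for all six to react, giving a product 18 Da light, or 36 Da light if the threonine reacts too. Searching only for the natural mass could make you reject the right cluster.

Measure the desalted linear peptide and count its water losses at 18.011 Da each. Subtract the leader amide and a further 18.011 Da to get the neutral macrocycle mass. List the native ion, two waters below it and one above, spaced by 9.005 at 2+. Look for released leader and stalled precursor too. Locate differences by MS/MS, and compare retention time and fragments with the culture compound.

This expectation comes from lactazole, where late macrocyclase gives −18 Da, dehydratase plus macrocyclase after azoles gives +18 Da, and everything together gives native product. Some other pathways work properly with azoles first, so run all three schedules with your enzymes.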